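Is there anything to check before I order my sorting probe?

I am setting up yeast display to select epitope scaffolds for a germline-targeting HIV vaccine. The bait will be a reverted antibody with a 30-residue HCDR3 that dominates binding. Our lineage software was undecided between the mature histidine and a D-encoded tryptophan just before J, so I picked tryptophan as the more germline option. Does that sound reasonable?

Every person builds antibody junctions afresh, so the same D and J segments can be linked by many different residues. The one most often found in vaccinees could be neither histidine nor tryptophan. Your software only estimates one lineage's past, and repeated sorting could optimize scaffolds for a precursor that few people have.

Let unexposed donors decide. Gather very deep heavy-chain datasets from several of them, as a million reads may contain no relevant precursor. With clear D and J mutations reverted, search for the stretch from your D motif to the HCDR3 terminus. Hold the spacing and endpoint fixed, let the doubtful site be anything, and tolerate mature or germline residues at mutated D sites. Ignore the V-D join. Try length 30 before broadening to other long loops.

Give each clonotype one vote per donor, and divide each residue's votes by the total. Order the winner even if it makes sorting harder. It should appear across donors and still lead when any one is removed. A thin or close vote remains uncertain.

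The evidence for this practice is narrow and does not establish better priming, so check selected scaffolds on assorted natural junctions.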